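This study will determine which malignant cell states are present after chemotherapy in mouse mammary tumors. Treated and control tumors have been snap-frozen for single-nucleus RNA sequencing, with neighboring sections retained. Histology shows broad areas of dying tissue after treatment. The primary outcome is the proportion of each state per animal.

Because death within tissue can elevate mitochondrial counts, a 5% threshold could selectively strip malignant nuclei from treated animals. Both arms will therefore be filtered at 50% mitochondrial UMIs and clustered. Mitochondria-rich clusters will be retained when they have adequate counts, identifiable lineages and corresponding cleaved caspase-3 staining, with malignancy assessed by inferred copy number. Those lacking complexity and identity, or tracking poor preparation, will be excluded. Since this threshold has not been optimized for mouse tumors, treatment effects will be estimated both including and excluding the retained clusters.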